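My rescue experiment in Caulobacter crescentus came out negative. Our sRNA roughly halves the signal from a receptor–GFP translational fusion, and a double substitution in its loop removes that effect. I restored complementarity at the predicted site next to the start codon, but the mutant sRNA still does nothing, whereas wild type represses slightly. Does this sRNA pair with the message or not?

Look first for another site complementary to that same loop. Scan the leader and early coding sequence with the 10–15 nucleotides covering your substitution, masking the known hit and tolerating weak or wobble pairing. Your mutation may have broken two necessary duplexes, so mending one is inconclusive.

If a second appears, compensate it alone and alongside the first. Compare all reporters under both sRNAs, each against its own empty-vector control. If only the doubly repaired fusion obeys mutant sRNA and escapes wild type, the RNAs pair and both sites contribute.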